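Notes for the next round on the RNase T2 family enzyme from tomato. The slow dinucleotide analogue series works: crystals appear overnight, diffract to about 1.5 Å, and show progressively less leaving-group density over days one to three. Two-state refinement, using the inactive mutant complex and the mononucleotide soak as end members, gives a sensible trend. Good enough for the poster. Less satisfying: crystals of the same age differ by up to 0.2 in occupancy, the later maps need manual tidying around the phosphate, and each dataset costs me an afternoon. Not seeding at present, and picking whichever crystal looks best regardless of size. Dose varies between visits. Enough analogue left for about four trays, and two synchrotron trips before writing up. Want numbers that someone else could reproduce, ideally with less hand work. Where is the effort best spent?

The effort is best spent on uniform crystals and one scripted refinement, after checking the end members. The repeated phosphate tidying suggests that my soak misrepresents product formed in the crystal. T2 enzymes go through a 2',3'-cyclic phosphate, so I'll first try that, and a freely positioned 3'-phosphate, against the existing late maps. That costs no analogue. I'll also check the mutant complex against my earliest wild-type map.

Tray one goes on a microseed dilution series, roughly 1:100 to 1:100,000, trays two and three on independent time courses, and the fourth stays in reserve. I'll take three similarly sized crystals at first appearance and on days one, two, three and seven, extending without fresh analogue if conversion is incomplete. Time counts from mixing, with pH, temperature and cryoprotection fixed. HPLC on washed siblings gives an independent check.

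Trip one covers the full series, including the aged end member, and trip two replicates it. Dose stays at about 1 to 2 MGy, calculated with RADDOSE-3D.

Product formed in place may keep a different pose from soaked product. To check that for this enzyme, I'll build the fully reacted co-crystals from omit density. If they differ from the soak and explain the late maps better, they become the product reference.

The script gets the same starting models, free set, resolution cutoff and B-factor treatment throughout. Substrate and product occupancies sum to one, with the released nucleoside handled separately because it may linger. Starting from both 0.2 and 0.8 tests convergence. I'll report every crystal, with the mean and standard deviation. If scatter persists, I'll order the structures by conversion and leave rates out.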